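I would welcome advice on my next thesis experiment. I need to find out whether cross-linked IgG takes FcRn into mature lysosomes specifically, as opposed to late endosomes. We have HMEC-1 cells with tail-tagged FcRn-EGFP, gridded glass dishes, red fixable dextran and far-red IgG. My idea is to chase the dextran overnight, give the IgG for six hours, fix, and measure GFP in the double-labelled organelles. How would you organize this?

A fixed lysosome can contain ligand and show no FcRn-EGFP, even in neutral buffer, while permeabilized cells treated alike show both in LAMP-1 compartments. Whether this reflects trapped acid or LAMP-1's inclusion of late endosomes is unsettled. Since you need lysosomes specifically, make a paired measurement your priority.

Load as planned and fix at room temperature with 3.4% paraformaldehyde for 15 minutes. Photograph lysosomes containing dextran and IgG, noting their grid positions. Add 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, then photograph those same lysosomes with identical settings. Subtract background from both images. Run identically loaded untransfected and no-saponin dishes too.

A GFP increase exceeding both controls shows that the tag was masked, without identifying what masked it. In that case, permeabilize before scoring delivery.

No change leaves the question open, because digestion and recycling both produce dark lysosomes. LAMP-1 staining can show arrival in late compartments but cannot separate the two you care about. If the signal stays flat, repeat with lysosomal protease inhibitors or earlier time points, keeping the saponin step.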